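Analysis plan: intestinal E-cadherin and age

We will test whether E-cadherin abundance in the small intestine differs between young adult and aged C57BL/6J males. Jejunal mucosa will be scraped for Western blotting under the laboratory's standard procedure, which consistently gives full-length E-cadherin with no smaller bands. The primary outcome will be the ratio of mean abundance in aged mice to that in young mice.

The choice of preparation depends on whether the target survives it. The mouse amino acid transporter LAT4 can be so degraded in mucosal scrapings that it cannot be measured, and washed villi released with cold EDTA are the default for that protein. E-cadherin, however, is reproducibly intact in this laboratory's scrapings. Degradation is not obstructing its measurement, so villus isolation would consume more time and tissue without solving a problem.

We will take the same jejunal segment from each mouse, rinse and scrape it on ice, and freeze the material immediately. Samples will be lysed with protease inhibitors. Every gel will carry equal protein loads from both age groups and a pooled reference, with exposures kept within the linear range.

Each full-length band will be divided by its lane's loading control and then expressed relative to the pooled reference. The mouse will be the unit of analysis, and the aged-to-young ratio will be reported with a 95% confidence interval. Scraped mucosa will be used throughout the study.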